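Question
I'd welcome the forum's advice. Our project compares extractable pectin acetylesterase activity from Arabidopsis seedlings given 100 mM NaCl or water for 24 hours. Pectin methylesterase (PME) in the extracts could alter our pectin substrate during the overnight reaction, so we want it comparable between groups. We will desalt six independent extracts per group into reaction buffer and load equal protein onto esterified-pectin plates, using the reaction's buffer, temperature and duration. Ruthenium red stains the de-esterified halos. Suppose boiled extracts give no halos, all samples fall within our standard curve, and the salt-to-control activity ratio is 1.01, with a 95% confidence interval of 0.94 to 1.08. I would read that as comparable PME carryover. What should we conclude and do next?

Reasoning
Your reading depends on the halos reporting the PME activity that will operate in the overnight reaction, so let's see how that could fail while still giving a ratio of 1.01.

Salt is my first thought, because cations change how PME binds and works on pectin. Residual NaCl might boost a smaller amount of enzyme into an apparent match. But you desalt both groups into the same buffer, so that falls away. Stress might also switch the seedlings to isoforms with a different pH optimum or stability, which could agree in a quick standard assay and diverge overnight. Your plates use the reaction's own buffer, temperature and duration, though, so those differences are already in the measurement.

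Could the plate be insensitive or responding to something else? Every sample lies within the standard curve, which argues against saturation, and the blank boiled extracts argue against nonenzymatic staining. Acetylesterase itself should not produce the halo, because removing an acetyl group leaves a hydroxyl, whereas ruthenium red binds the carboxylates exposed by removing methyl groups.

The strongest remaining alternative is that a gel and a reaction tube see the enzymes differently. Halo size depends partly on diffusion, and different isoforms can leave different patterns of de-esterification. Salt could conceivably induce a more active but less mobile enzyme, leaving the halos unchanged. That would require the effects to cancel quite closely, and nothing you describe points to it. With six independent extracts per group, similar activity is much the simpler explanation.

The interval also does more than fail to show a difference. It puts the salt group between about 6% lower and 8% higher, and a PME imbalance that small is unlikely to create an appreciable acetylesterase difference. PME may still modify your substrate, but your requirement was that it act comparably in both groups.

I would conclude, with good confidence, that PME carryover is comparable under your reaction conditions. Go ahead with the acetylesterase comparison on these desalted extracts at equal protein, as planned.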